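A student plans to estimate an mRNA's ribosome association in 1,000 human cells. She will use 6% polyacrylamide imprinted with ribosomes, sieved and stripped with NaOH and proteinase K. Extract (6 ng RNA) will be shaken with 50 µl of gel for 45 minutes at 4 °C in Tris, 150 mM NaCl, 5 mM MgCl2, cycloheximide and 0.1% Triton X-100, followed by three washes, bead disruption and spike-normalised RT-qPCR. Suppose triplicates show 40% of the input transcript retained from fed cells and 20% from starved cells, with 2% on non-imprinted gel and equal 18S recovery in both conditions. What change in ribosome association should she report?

She should report that starvation roughly halves the transcript's ribosome association. Subtracting the 2% background gives 38% in fed cells and 18% in starved cells, a fall of 20 percentage points, or about 53%.

Could free mRNA be sticking to the imprinted gel and passing as ribosome-bound? To explain the result, it would have to bind far better than it does to the chemically similar non-imprinted gel, and do so differently in the two extracts. That is unlikely. Polyacrylamide has little affinity for RNA, any carboxylates left by NaOH treatment tend to repel it, and ribosome-shaped cavities offer a poor fit for free mRNA. A little extra background shared by both samples would only make her slightly understate the relative fall.

Equal 18S recovery indicates that the gel captured ribosomes equally well in both conditions, while expressing retention against input accounts for changes in transcript abundance. Because capture may be incomplete, the sound figure is the relative one: association in starved cells is about 0.47 times that in fed cells.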